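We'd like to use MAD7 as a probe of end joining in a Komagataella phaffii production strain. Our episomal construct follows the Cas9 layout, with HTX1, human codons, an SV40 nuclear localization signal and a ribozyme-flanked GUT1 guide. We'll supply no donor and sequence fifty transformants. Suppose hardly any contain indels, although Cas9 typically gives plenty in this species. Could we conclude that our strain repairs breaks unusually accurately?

Your comparison assumes that two proteins will work equally well when given the same supporting parts. They need not, and any shortfall in the instrument is then easily credited to the biology being measured. An intact GUT1 sequence could mean faithful repair, or it could mean that no break was made. Your construct is likely to give few indels even in an ordinary strain, so you risk reporting a repair trait that doesn't exist.

The known trouble is MAD7 combined with SV40. That signal is effective for Cas9 in K. phaffii, but with MAD7 it usually produces almost no editing, through a mechanism nobody has established. Replace it with the K. phaffii Set7 signal. Treat the coding sequence as part of the same decision, since human versions carrying Set7 can edit anywhere from a minority to nearly all colonies. Copy a validated one base for base. Then put that single plasmid into both your strain and a reference strain, recording transformant yields and sequencing fifty colonies from each. Pursue a repair difference only if the reference edits well and yours does not.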